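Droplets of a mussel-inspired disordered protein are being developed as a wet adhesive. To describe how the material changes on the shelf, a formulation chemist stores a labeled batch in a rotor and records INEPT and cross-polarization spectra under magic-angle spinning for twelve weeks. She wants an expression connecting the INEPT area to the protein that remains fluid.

Each of N mobile chains contributes whatever magnetization outlasts the proton and carbon delays, tH and tC. Both losses are exponential, with transverse relaxation times T2H and T2C, giving approximately

area ∝ N × exp(−tH/T2H − tC/T2C).

If stored chains tumble faster, both times lengthen, so lines sharpen and area can grow while N shrinks. Raw area would then overstate the fluid remaining. Fit cross-polarization separately, since it can emerge within hours and flatten while INEPT still climbs. Reports are inconsistent, so test your batch by measuring both times and dividing out the exponential.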